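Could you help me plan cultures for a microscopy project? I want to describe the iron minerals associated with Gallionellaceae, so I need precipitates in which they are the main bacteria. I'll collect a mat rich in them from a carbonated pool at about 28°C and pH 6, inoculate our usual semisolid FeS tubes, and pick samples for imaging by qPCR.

Change the tubes first. Yours will leave Gallionellaceae under a tenth of bacterial 16S copies, so you would image deposits populated mostly by other bacteria. Slant the FeS plug across only part of a plain agarose base, leaving a shelf, and cover it with liquid medium matched to the pool. Incubate 10^-4 to 10^-6 dilutions for 14 days at 28°C, expecting a large majority at the dilute end. Identify what grows, since the pool's commonest lineage may be absent, and image the shelf precipitates with the highest qPCR share.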